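In early Drosophila embryos, the strongly expressed PIP3 lipid sensor GFP:Grp1[PH] is enriched at both poles even without maternal Torso, a receptor that stimulates PIP3 production. Before nuclei reach the surface, wild-type embryos are bright at the anterior pole and around a dim posterior gap. In torso mutants, this pattern is lost, but signal appears to spread over both poles. Enrichment also persists without Torso's activator, Torso-like. Reading bright poles as active Torso signaling would therefore mislead you.

The sensor may bind other lipids when PIP3 is scarce, or the signal may reflect Torso-independent PIP3 or extra membrane.

First, image a few embryos from wild-type and torso mutant mothers side-on before nuclear cycle 9, using identical settings. If the polar signal disappears in mutants, that view works for your line. If it persists, add a membrane marker to the mutants and reduce PI3K, the enzyme that makes PIP3. Signal that then falls relative to the marker suggests real PIP3. If the marker shows the same polar enrichment, normalize to it. If neither happens, try weaker expression or another sensor. Check likewise before interpreting leftover signal with other pathway knockdowns, nearby stages or similar sensors, where persistence isn't established.

The later posterior pole buds, which become germ cells, do show a decrease. Their membrane-to-cytoplasm ratio is lower in torso mutants at cycle 10 metaphase, though indistinguishable from wild type 150 seconds earlier. This recipe works for comparing buds, but it doesn't settle what the early signal means.

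1. Mount embryos carrying the sensor and a histone marker posterior end down. With a 60× oil objective, collect 20 µm stacks from the coverslip, in 1 µm steps, every 30 seconds.
2. Align movies on cycle 10 metaphase, including the preceding 300 seconds.
3. Segment buds and nuclei in three dimensions. Cytoplasm is the eroded bud minus its nucleus. Membrane is the dilated bud minus the eroded bud, keeping pixels above 105% of mean perinuclear cytoplasm.
4. Divide mean membrane by mean cytoplasm intensity in raw images, average buds within each embryo, and plot the time course. For other perturbations, pilot the timing.

Mutants lacking Germ cell-less (GCL), which targets Torso for degradation, provide a high control. Use true wild type as the baseline, because gcl heterozygotes also read high.

Whole-embryo views are enough to see the posterior gap fill in gcl mutants. But torso mutants also have posterior signal, so filling alone doesn't show increased Torso activity. Activated ERK, a separate downstream readout, does disappear from the poles after Torso knockdown. To confirm Torso loss, stain for activated ERK at cycles 13–14.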